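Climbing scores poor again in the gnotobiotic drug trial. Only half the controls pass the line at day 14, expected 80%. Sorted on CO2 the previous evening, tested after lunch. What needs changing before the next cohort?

My best bet is the CO2, which can impair climbing for a day or more after a long exposure. Sort two or three days ahead, keeping each batch under five minutes on the pad. I'd make these changes too, in this order:

1. Test at a fixed time, two to three hours after lights-on, because after lunch falls in the siesta, especially for males.
2. Standardize the assay. Use ten flies of one sex per clean, dry vial at 25°C, allow 15 to 20 minutes to settle, and film three trials a minute apart.
3. Check the control food. Keep any DMSO at 0.25% or less in all groups, as levels that conventional flies tolerate can be toxic to germ-free ones. Flip every two or three days, since sticky food fouls legs and wings.

To find the cause before committing the cohort, split spare controls between evening CO2 and no recent anesthesia, then test half of each in the morning and half after lunch. Include some on solvent-free food from each microbial condition if you have them. Also look at your existing scores by vial and microbial status, as a few bad vials suggest food trouble or contamination.

If rested controls still score 50%, test five-day-old flies. If those pass, your line probably declines earlier under these conditions, so assay at day 7 to 10. If they fail too, recalibrate the height or time limit, starting from 8 cm in 10 seconds.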